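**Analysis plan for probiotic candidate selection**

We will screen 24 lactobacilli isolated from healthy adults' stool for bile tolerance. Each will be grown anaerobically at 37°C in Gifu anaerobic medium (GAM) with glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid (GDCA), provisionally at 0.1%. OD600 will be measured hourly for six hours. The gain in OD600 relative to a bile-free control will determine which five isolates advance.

Only cultures that remain pipettable will be ranked, because limited, unverified evidence indicates that 0.1% GDCA gradually solidifies GAM, which could distort the shortlist. A six-hour pilot will test all planned media plus 0.05% GDCA, with and without cells, by hourly tilting. Thickening confined to inoculated tubes will prompt checks of every isolate. GDCA will be used at 0.05% unless 0.1% stays fluid, and isolates will be ranked within each salt, with doses stated. If 0.05% also thickens, GDCA tolerance will be scored on MRS agar after five anaerobic days at 37°C.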